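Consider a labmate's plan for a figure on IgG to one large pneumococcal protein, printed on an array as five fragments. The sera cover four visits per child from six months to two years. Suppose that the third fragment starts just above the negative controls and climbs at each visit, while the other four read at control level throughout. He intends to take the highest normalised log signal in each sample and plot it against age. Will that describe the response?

A hurried switch to the five-fragment average would understate this response badly. If the third fragment rises by d on the log scale and the other four stay put, the mean rises by d/5. Four fifths of the log change would disappear simply because unresponsive spots were included.

There is a real circumstance in which the highest signal misleads. When the brightest fragment stays high at every age while weaker ones change, the maximum is flat and their movement is lost. ZmpB does this in heavily colonised infants, and such a protein needs its dominant region and other fragments shown separately. Here, however, the brightest fragment is the one that climbs, and the rest remain at background. The maximum follows the only response there is.

He can proceed in four steps.

First, he should plot all five fragments' normalised log signals against age alongside the negative controls, and keep this as a supporting panel. It lets readers see why the score is suitable. Merely saying that the same fragment always wins would not show that, since a constantly bright fragment would always win too.

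Second, he should take the maximum for each child at each visit, using the same five fragments throughout. This will be the third fragment's value, except perhaps in early samples where all five lie close to background.

Third, he should plot those values against age and summarise the change within children, as he would for any repeated measurement.

Fourth, he should name the third fragment in the legend and state that the other four stayed at control level, so that nobody reads the curve as a response along the whole protein.

The plan is sound. He should use the maximum as proposed and report it as the rising response to the third fragment.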